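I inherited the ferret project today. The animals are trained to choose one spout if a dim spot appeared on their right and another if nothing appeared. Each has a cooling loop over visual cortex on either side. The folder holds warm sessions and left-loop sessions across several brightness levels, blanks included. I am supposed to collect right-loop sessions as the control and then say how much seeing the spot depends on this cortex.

I cannot assume the right loop is neutral. Cooling ipsilateral to the spot might encourage "yes", just as contralateral cooling might encourage "no", and subtracting would count both as blindness. I need left, right and both-loop sessions at matched temperatures, each compared with warm sessions.

Support comes from mouse whisker work, and labs disagree, so I must check this here. I will fit logistic curves and see whether intercepts and false alarms move oppositely, then return to baseline with both loops cold. If so, the remaining slope loss, however modest, is my sensory estimate.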